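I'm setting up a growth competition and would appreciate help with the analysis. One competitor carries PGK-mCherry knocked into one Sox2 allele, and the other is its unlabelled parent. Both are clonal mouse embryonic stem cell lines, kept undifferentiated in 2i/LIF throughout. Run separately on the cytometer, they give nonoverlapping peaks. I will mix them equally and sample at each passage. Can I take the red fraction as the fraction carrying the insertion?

Yes, you can. Colour can misrepresent genotype when a PGK cassette sits in a gene that has not yet turned on strongly. In early mouse embryos, such a reporter can stay faint until about the 8-cell stage at Pou5f1, or until the blastocyst stage at Sox2. Your cells are undifferentiated embryonic stem cells, which already transcribe Sox2 strongly, so there is no onset to wait for.

Use the standard analysis.

1. Gate on live single cells, and place the red threshold between the peaks of the two pure lines.
2. Measure the mixture immediately after combining the cells to obtain the actual starting ratio.
3. At each passage, record the red fraction f using the same settings, with both pure lines as routine controls.
4. Plot ln[f/(1 − f)] against time for each independently prepared mixture. The slope estimates the difference in net growth rate between the lines.

A consistently negative slope means that the knock-in clone is being outgrown. Repeat with independent clones before attributing that difference to the insertion.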